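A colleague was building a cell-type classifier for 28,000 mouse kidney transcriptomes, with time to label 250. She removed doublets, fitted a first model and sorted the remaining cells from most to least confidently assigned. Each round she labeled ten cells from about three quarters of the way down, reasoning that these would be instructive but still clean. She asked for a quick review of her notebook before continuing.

Her batches all sit near the 75th percentile of uncertainty, although the doublets have already been filtered. On cleaned data, that choice can be expected to lose even to random sampling, possibly because it sacrifices broad coverage without reaching the hardest cells. She should calculate entropy, −Σ p log₂ p, from each unlabeled cell's class probabilities, label the top ten, and retrain after every batch. This generally beats random sampling. Any candidate that still looks like two merged cells can be discarded on inspection, leaving the rest of the uncertain tail available.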